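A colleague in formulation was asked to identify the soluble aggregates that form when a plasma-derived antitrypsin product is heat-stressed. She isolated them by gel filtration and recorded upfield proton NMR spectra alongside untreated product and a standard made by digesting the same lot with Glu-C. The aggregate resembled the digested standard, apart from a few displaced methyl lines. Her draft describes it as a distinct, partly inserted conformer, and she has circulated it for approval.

The draft should wait, because the standard could account for the displaced lines. Glu-C is convenient because antitrypsin does not trap it, but it opens the loop at P5–P4. The resulting strand stops four residues early in sheet A, and two clusters of methyls near the sheet's base shift, some by around 0.3 ppm. Even a completely inserted aggregate will disagree with such a standard. A melting curve would not expose the problem.

The essential correction is a standard cleaved at P1–P1′ by chymotrypsin. She should take it from the same lot, which keeps variant and glycosylation matched, and set aside ample protein, since much will end up covalently bound to the enzyme.

After checking the enzyme on a small aliquot, she should add two moles of bovine chymotrypsin for every three of antitrypsin and hold the mixture at 37 °C overnight. A cocktail that inhibits serine proteases ends the digestion. Anion exchange in 20 mM Tris at pH 8.0, with NaCl rising from 0 to 1 M, then separates the products. SDS-PAGE will identify fractions free of both complex and uncut protein, and the mass of the small C-terminal fragment can verify the site.

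Next she should exchange the aggregate and both standards into one buffer and measure all three at 328 K, where aggregate signals are narrower. Valines 145, 173, 311 and 321 can be followed without labelling. If the aggregate lines agree with the new standard, the earlier discrepancy reflects the short strand and the claim of partial insertion should go. Only differences that persist deserve further investigation.

The revised report should acknowledge that one-dimensional spectra offer few probes and that this comparison is best established for small, mostly circular polymers formed by heat. A match would define the subunit conformation while leaving the connections between subunits unproven.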